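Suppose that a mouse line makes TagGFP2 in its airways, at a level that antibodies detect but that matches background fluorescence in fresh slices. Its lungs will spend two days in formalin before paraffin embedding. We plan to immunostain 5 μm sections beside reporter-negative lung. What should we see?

Antibodies are being used to find something with a signal of its own. Such detours can be needless, since a plentiful signal often outlasts processing. Viability dyes in tuberculosis bacteria, for instance, stay readable after formaldehyde. Abundant TagGFP2 can likewise remain visible in paraffin sections, though labs differ and each must check.

That requires brightness to spare, however. These cells don't stand out even before fixation, so a surviving fraction of their light won't reveal them either. Expect the antibody to pick out expressing airway cells, with no matching pattern in the negative lung. Go straight to retrieval, blocking and immunostaining, and image both lungs at the same settings.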